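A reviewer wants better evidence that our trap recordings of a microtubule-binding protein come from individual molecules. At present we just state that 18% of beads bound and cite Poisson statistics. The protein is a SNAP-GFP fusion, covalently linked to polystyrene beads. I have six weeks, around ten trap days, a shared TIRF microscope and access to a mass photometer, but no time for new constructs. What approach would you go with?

I'd make a dilution series the centerpiece, since 18% binding can't exclude aggregates.

1. Spend six trap days on four concentrations spanning roughly 10 to 80% binding, with 40 to 50 beads each. Allow time for several events, and count only repeat binders as active, since one-offs may be adsorbed protein pulling off. Report those separately and exclude their lifetimes. Compare Poisson fits requiring at least one versus two molecules.

2. Use the remaining days to show that lifetimes and forces hold steady at about 5 to 10% binding, and that beads incubated with your fusion but lacking SNAP ligand almost never bind repeatedly. Count multistep detachments in existing traces too.

3. Run mass photometry at 10 to 20 nM in coupling buffer to establish oligomeric state.

4. Count bleaching steps for a few hundred molecules on glass, allowing for dark GFP. Polystyrene autofluorescence makes counting on beads unreliable.

In the rebuttal, add that 18% predicts about 10% of active beads carrying multiple molecules, and give your observed share of multistep beads, which can be higher.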